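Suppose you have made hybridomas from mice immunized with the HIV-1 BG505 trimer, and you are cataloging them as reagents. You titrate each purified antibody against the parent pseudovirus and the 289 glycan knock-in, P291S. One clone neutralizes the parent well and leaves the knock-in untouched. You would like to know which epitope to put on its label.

You are tempted to write "241/289 hole." But P291S also shuts out antibodies that bind next door, at C3/V4, so for now write "P291S-sensitive, epitope unresolved." Nobody yet knows how often this confusion occurs.

To settle your clone, run the parent beside individual 241, 289 and 465 knock-ins, mutants lacking glycan 339, 363 or 392, and mutants at 357–360 and 396. Bring along hole-specific and broadly neutralizing controls. Divide parent IC50 by mutant IC50, multiply by 100, and flag anything under 50.

Now read across the row. Failure on 241 with C3/V4 changes tolerated suggests the hole, though fusion-peptide antibodies can look similar. Failure at 357–360 or 396 tells you only "C3-region." Add a need for glycans 339/392, with 241 tolerated, and you favor C3/V4. Add T465N loss instead, with 241 and 289 tolerated, and you tentatively favor C3/465, since that distinction is unproven.

Remember, too, that some mouse antibodies spanning C3/V4/V5 hardly need those glycans. Look at the Fab on the trimer by negative-stain microscopy before you rule that region out.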